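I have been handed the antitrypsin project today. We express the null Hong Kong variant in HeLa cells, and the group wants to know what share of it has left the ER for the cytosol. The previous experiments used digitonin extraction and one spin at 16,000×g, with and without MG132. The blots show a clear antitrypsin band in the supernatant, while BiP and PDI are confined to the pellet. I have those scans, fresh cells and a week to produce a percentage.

What would that band have to be for me to count it? It would have to be outside any membrane, and these blots cannot tell me that. Small transport vesicles stay suspended at 16,000×g, and antitrypsin can ride in them toward the Golgi. BiP and PDI mostly stay behind in the ER, so they would look clean either way. My first instinct was to call the band a minimum, since extraction is never complete. It is actually an upper bound on the free protein extracted.

The faster spin matters most, so I will book the ultracentrifuge first.

1. I will titrate digitonin for HeLa, starting with 0.01% in 100 µl of isotonic buffer per two million cells, for 10 minutes on ice.
2. I will spin at 16,000×g for 10 minutes at 4°C, saving the pellet and some supernatant.
3. The remainder gets 100,000×g for 30 minutes at 4°C, and I keep both fractions.
4. I will blot everything. The final supernatant needs Hsp90 and must lack BiP, PDI and the vesicle marker ERGIC-53.
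5. Both supernatants get trypsin without detergent, starting at 0.3 mg/ml for one hour at 4°C. Free protein should vanish and enclosed protein survive. A tube with Triton X-100 checks digestibility.
6. After correcting for cell equivalents, I will calculate final supernatant / (final supernatant + both pellets).

I cannot guess the correction, which could be slight or the entire band. The evidence for it is qualitative and from one cell line, so I need my own measurement.

My number will omit cytosolic aggregates and surface-bound protein, which I can look for in the pellets by protease protection and flotation. The MG132 value will describe accumulation under inhibition. Before I write "retrotranslocated", I also need evidence of earlier ER entry, such as glycan addition and removal.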